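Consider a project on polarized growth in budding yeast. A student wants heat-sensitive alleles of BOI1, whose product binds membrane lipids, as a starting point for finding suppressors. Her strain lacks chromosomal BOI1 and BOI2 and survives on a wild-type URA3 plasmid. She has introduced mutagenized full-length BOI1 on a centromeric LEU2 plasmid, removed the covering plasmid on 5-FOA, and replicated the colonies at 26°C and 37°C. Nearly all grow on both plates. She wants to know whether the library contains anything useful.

Calling this library empty would misclassify any mutant that fails between the two temperatures tested. Full-length boi1 mutants can stop growing at 35°C yet grow quite well at 37°C, so moving to 38°C cannot be trusted to reveal them. Heat may raise the lipid PI(4,5)P2 enough to support a weakened pleckstrin homology domain, although this explanation is unproven.

The student should replicate the same colonies at 26°C, 35°C and 37°C, measure the shelf temperatures, and score after two days. Colonies that grow at 26°C and fail at 35°C are candidates, whatever they do at 37°C. She should expect only a few per ten thousand.

Each candidate is then spotted in serial dilution beside the parent at all three temperatures, checked for rescue by wild-type BOI1, and sequenced. Mutations should be rebuilt on a centromeric plasmid, because integration has failed to yield such alleles, perhaps owing to lower expression. Suppressors are selected at a verified 35°C with an empty-vector control, since a shelf drifting upward could let unsuppressed cells grow.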